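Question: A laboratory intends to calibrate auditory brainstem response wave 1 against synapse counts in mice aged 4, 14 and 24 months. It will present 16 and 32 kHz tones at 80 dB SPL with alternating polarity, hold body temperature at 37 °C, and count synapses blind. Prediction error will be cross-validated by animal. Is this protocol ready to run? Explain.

Model answer: The protocol relies entirely on one strong stimulus. A setting that minimizes a confounder need not give the best prediction, since it may also weaken the link to the quantity sought.

Here the confounder is outer hair cell dysfunction. Loud tones reduce its influence but reflect synapse number less faithfully, perhaps through spread of excitation along the cochlea. The laboratory would accept avoidable error and underrate wave 1.

The level should therefore change first. For broad, age-related loss, amplitude at 60 dB SPL outperforms both 80 dB amplitude and growth slopes despite differing thresholds. It errs by about two synapses per inner hair cell, much like the best envelope following response. Use 60 if only one level fits, confirming a measurable wave in the poorest ears and adding averages as needed. Since this guidance comes from one strain, also evaluate 70 and 80 separately if time permits.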